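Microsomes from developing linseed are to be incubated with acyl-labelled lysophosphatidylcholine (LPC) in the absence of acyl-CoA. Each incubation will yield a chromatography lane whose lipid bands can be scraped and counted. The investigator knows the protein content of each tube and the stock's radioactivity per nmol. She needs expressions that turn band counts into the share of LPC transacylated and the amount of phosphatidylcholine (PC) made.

Each tube already holds E nmol of unlabelled LPC, measurable by isolating that band and quantifying its methyl esters by gas chromatography against an internal standard. Adding A nmol makes the enzymes encounter A + E.

Competing reactions need not respond equally to concentration, and a large excess can make free fatty acid replace PC as the main product. No arithmetic undoes that, so choose A at or just below the measured E. This shift is poorly documented, so check linseed at 0.5, 1, 2 and 5 times E.

Hydrolysis puts counts H into free fatty acid. Transacylation puts counts into PC, some of which probably becomes diacylglycerol. Their sum is T, and the transacylated share is therefore T/(T + H). Check how much diacylglycerol becomes labelled in these membranes.

If added and endogenous LPC mix and react alike, the radioactivity spreads over both, giving S = stock specific activity × A/(A + E). Transacylation thus consumed T/S nmol of LPC. Each PC requires two, so PC formed is approximately T/(2S). When A equals E, using the stock value gives half the correct amount.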